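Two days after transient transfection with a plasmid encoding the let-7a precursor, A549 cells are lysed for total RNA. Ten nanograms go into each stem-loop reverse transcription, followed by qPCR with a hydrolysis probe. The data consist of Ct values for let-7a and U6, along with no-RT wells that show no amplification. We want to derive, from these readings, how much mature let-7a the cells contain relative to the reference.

Reverse transcription generates amplifiable template from mature miRNA, M, and from carried-over precursor-encoding DNA, D. The probe detects both. With ΔCt = Ct(let-7a) − Ct(U6), it follows that 2^(−ΔCt) is proportional to M + D.

Omitting reverse transcriptase eliminates M and most of D, so an empty well cannot establish that D is zero. Complete DNase digestion eliminates only D.

Therefore, split the RNA, digest half, mock-treat half, and assay both. Dividing their signals gives the inflation:

(M + D)/M ≈ 2^(ΔCt treated − ΔCt mock).

Confirm digestion using plasmid alone, and report the treated value.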